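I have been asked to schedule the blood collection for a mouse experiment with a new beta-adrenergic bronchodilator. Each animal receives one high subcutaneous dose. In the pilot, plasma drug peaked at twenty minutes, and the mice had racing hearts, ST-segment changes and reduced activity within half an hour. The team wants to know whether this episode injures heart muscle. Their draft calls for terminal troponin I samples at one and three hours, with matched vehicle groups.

Would early bleeds miss anything? They can when illness takes days to appear, because troponin may rise and fall while mice still look healthy. That would call for samples at about 24 and 48 hours, checked with a time course because labs' results are mixed. But these mice show cardiac signs within half an hour, so there is no long quiet interval to search. One and three hours suit rapid injury. I will approve the draft, bleed the controls identically and report the findings for those two times.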